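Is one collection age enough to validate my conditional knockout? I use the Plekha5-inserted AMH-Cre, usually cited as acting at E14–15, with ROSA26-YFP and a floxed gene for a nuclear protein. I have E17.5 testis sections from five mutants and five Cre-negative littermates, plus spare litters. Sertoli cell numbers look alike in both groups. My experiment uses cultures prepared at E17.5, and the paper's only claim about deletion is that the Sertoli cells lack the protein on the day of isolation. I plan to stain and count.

Best answer: Sections like yours record everything that has happened up to collection. Cre excises the floxed DNA, the reporter switches on permanently, and the existing RNA and protein decay. A fully labeled, protein-negative cord looks much the same whether excision happened two days ago or five.

That causes trouble when someone wants to date onset or use a young Cre-positive embryo as an undeleted baseline. This driver can label essentially all Sertoli cells by E12.5, with protein loss about a day later. The cited E14–15 is only an upper bound, and documenting onset takes samples from before E12.5.

Your claim, however, concerns only the day of isolation, and your controls have no Cre. Earlier recombination would change neither the claim nor the controls, so one age is enough. Go ahead as planned:

1. Confirm each embryo's genotype, and stain mutant and control sections together for the target, YFP and an independent Sertoli marker such as WT1 or GATA4.
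2. Identify Sertoli cells by both marker and position within cords, since those markers also label other somatic cells. Leave out the PAX8-positive rete testis, where the driver is inactive.
3. Image both groups with identical settings. Neighboring cells that normally express the target should remain positive in mutants.
4. For each embryo, divide the number of protein-negative Sertoli cells by the total Sertoli cells counted. Record the YFP-positive fraction too.
5. Compare the groups with the embryo as the replicate.
6. Confirm excision by PCR on YFP-positive cells sorted from a spare E17.5 litter.

If the counts support it, write "the protein was absent from Sertoli cells at E17.5." Experience with this line varies among laboratories and the timing evidence is thin, so let your own counts establish that deletion is complete.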